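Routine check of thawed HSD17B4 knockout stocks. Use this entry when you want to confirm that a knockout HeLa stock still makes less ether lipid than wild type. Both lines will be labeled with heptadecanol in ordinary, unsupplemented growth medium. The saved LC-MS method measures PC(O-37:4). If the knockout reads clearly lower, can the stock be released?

1. Compare the lines on PC(O-37:4), normalized to the PC standard and protein, after subtracting the heptadecanol-free vehicle signal. This isolates labeled product.

2. Keep the saved method. Separate PE(O-39:7) reporting is needed when adding fatty acid or testing rescue: palmitate almost fully restores this knockout's ether PE but leaves PC flat, and lowers wild-type PC much more than PE. This check involves neither circumstance, and either marker detects the defect.

3. If the knockout is clearly lower, record reduced synthesis and release the stock.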